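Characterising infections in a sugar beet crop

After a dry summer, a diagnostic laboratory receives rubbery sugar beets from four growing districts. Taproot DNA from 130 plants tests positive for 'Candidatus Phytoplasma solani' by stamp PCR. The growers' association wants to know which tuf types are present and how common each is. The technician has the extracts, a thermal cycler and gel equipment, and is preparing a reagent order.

The order should include two primer systems, because the customary nested tuf PCR can leave almost half of infected beet roots untyped. Adding the second can make coverage nearly complete.

Begin with Tuf1f/Tuf1r followed by fTufAy/rTufAy, and look for about 940 bp on 1% agarose. For every blank or very weak lane, change primers before trying repeats. Return to the original DNA, amplify with fusAF1/tufBR1, and run a semi-nested round with fusAF2/tufBR1.

Two enzymes are also needed. HpaII distinguishes tuf-a from tuf-b, but leaves tuf-d, which can dominate in beet, hidden among the tuf-b calls. Digest one aliquot with HpaII at 37°C and another with TaiI at 65°C. Compare them on 8% polyacrylamide with references of all three types, amplified with the sample's own primers. Sequence representatives to confirm the calls and to separate tuf-b1 from tuf-b2.

Keep double failures as partial genotypes. Evidence for this degree of recovery is geographically narrow, so count and report how many roots each system types locally.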